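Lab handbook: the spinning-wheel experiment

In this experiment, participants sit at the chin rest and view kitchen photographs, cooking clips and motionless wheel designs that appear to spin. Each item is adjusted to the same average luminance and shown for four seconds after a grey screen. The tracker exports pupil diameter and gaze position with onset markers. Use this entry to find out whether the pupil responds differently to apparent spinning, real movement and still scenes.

1. Subtract the prestimulus baseline and average all four seconds in every condition. This matters most, because illusions can cause an early constriction, and cutting the first second as light reflex leaves a recovery that resembles plain dilation.
2. Locate where pilot traces separate. Expect about 350-500 ms, but the evidence is slim, and bright onsets may prolong the reflex.
3. Fit diameter = a + b × time at roughly 400-650 ms and compare slopes within participants. A negative b exposes constriction that averaging conceals.
4. Add planned means for 0-2 s and 2-4 s, since long averages weaken transients. Plot complete traces and report whether losing the first second changes the answer.
5. Inspect raw plateaus, because pupils near 8 mm can barely widen.
6. Include wheels that look stationary but match in luminance, colour, shapes and ideally contrast and spatial frequency, because image properties can also constrict pupils.
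7. Collect motion ratings afterwards, then compare people who did and did not see the same wheel spin, confirming equally steady gaze. This holds the image constant. Claim a perceptual effect only if these controls agree.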